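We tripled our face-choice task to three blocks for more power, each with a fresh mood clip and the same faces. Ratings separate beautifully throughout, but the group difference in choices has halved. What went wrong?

My best bet is that the later blocks diluted the effect. A fresh clip can restore the mood while its influence on choices keeps shrinking, so good ratings are no guarantee. The reason is uncertain, but reusing the faces may contribute. Mood sways judgements most when people are forming an impression of something ambiguous. By the second or third viewing, they can rely on familiar features or a settled rule.

Split the group difference by block. If block one matches your old result and the later blocks fall away, the added trials are the problem. A full effect followed by two quarter-sized ones averages exactly half. Faster responses in later blocks would fit familiarity.

Another possibility is that repeated clips and ratings make the manipulation obvious, so people discount their feelings while still reporting them. To separate the two, pilot a final block mixing old and new faces. Recovery with new faces implicates familiarity, whereas weakness with both suggests discounting or fatigue. If block one is already weak, check for changed instructions and consider whether the original estimate was optimistic.

For the next run, put the critical trials straight after the first clip, preregister that block as the primary test and recruit more people. Extra blocks reduce noise, but half the effect needs roughly four times the sample at the same noise level. If you need more trials, try fresh, pretested, ambiguous faces in every block, counterbalance the sets and keep mood ratings brief, but pilot this before relying on it. Report the current pooled result, with the block analysis labelled exploratory.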